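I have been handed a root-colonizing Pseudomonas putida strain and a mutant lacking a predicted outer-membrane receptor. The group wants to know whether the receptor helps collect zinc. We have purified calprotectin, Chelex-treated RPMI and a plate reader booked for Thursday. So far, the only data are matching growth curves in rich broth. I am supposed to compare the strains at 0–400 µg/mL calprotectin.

What will these cells actually run out of? Calprotectin takes manganese as well as zinc, and a zinc receptor cannot help a cell starved of manganese. With only traces of both, wildtype could stall alongside the mutant, and I would wrongly dismiss the gene.

So my main series gets 25 µM final MnCl₂ and no added zinc, with calcium, magnesium and iron supplied. Is that enough? My top dose is 400/24, or about 17 µM heterodimer. Each binds one manganese, which leaves some over.

I will run side series with neither metal, 25 µM zinc, and both. I am looking for a mutant that lags with manganese alone and recovers with zinc. Rescue by itself proves little, since excess zinc also fills the protein's manganese site. After inspecting the curves, I will divide growth at 10–12 hours by that of the same strain and medium without calprotectin.

The evidence for this design is narrow, and labs report mixed results. Before Thursday, I should pilot the doses, timing and manganese tolerance.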